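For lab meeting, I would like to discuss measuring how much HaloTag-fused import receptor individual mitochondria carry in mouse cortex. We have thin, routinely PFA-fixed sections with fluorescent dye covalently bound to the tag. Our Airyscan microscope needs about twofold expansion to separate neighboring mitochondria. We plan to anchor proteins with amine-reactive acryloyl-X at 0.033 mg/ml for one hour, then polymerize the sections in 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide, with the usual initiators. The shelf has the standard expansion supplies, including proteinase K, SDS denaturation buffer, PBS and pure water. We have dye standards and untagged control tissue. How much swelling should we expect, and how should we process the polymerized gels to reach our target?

Your final number will be fluorescence per mitochondrion. For that to track receptor amount, the dye must stay on the tag, the piece of protein carrying it must stay in the gel, and neighbors must be resolved. Processing can improve the last while spoiling the first two.

Proteinase K is the usual next step, but acryloyl-X anchors the protein through its amines, and typical Halo dyes have no amine for it to attack. After digestion, the dye stays only if its own short peptide happens to be anchored. With your light anchoring, much of it could wash away. Dye standards would not reveal that loss, and untagged tissue reports only background.

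SDS looks safer because it leaves the chain intact. However, I know from HaloTag chemistry that the ligand is attached through an ester to an aspartate. Hot, alkaline denaturation risks hydrolyzing that bond, leaving the receptor anchored but dark.

So do you need either treatment? They soften tissue for fourfold or greater expansion, and you need only twofold. Your gel is about 19% acrylamide with very little crosslinker, and only 7% of its monomer is charged. From general gel behavior, I would estimate that a blank swells somewhat under twofold in length in PBS and threefold or more in water. Intact tissue will resist, but thin, routinely fixed cortex is soft and low in collagen, so this dense gel has a good chance of stretching it twofold, though labs have had mixed results expanding unsoftened tissue in water. The remaining risk is that the gel border swells while the tissue lags or tears.

Polymerization may also destroy some dye, but that should affect identically treated sections similarly and leave relative comparisons usable.

I would therefore skip both proteinase K and SDS, and wash the gels in pure water at room temperature until their size is stable. Expect roughly twofold expansion of the tissue, although I am less sure of that figure than of the reasons to avoid digestion. On the first section, compare landmarks within the cortex before and after swelling to confirm that it has stretched evenly and far enough.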